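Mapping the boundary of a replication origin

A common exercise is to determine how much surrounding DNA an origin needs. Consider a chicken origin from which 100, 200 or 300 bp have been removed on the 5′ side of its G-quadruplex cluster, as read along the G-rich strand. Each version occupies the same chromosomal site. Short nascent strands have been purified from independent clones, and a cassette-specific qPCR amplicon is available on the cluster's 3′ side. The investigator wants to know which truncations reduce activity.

Nascent strand abundance varies with position near an origin, so a qPCR value reflects where the amplicon lies as well as how often the origin fires. A deletion between the motifs and the amplicon can therefore mimic stronger firing, and it calls for primers repositioned to an equal distance. Here, all the deleted DNA lies upstream, while the amplicon lies downstream. Their separation from the motifs changes nothing about the motif-to-amplicon interval. The single shared pair is therefore appropriate. Calibrate it on genomic DNA, normalize to an endogenous origin with allowance for copy number, and compare the truncations directly.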